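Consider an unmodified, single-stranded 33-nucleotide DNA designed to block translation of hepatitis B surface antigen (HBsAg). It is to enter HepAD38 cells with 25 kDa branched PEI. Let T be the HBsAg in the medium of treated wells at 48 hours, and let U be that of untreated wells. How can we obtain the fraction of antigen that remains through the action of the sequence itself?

Write T = U × C × S, where C is the fraction left by a non-targeting complex and S is the further fraction left by targeting.

PEI alone, DNA alone and PEI with plasmid all read U, so dividing by them gives C × S. In these cells, branched PEI with 30–40-nucleotide DNA makes C about one half, mimicking knockdown even when S = 1.

If PEI must stay, try dividing by a matched non-targeting complex, checking C against PEI alone. Otherwise, make C about one by using X-tremeGENE 9 or One-step DNA Transfecter, and divide by that carrier's non-targeting control.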